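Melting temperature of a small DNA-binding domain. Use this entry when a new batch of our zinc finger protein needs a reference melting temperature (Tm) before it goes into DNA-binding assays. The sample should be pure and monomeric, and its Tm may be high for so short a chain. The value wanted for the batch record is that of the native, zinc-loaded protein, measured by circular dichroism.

1. Identify the form being measured. An unexpectedly high Tm in a domain with no known need for metal calls for comparing Chelex-treated and untreated samples, because metal picked up from reagents may be stabilizing it. In a zinc finger, the metal is part of the structure whose stability you want, so ordinary direct melting is correct.

2. Dilute the batch in its usual assay buffer, leaving out chelating resin and EDTA. Removing zinc could loosen or unfold the finger, and the curve would then describe a different form of the protein.

3. Check pH and protein concentration, and keep the zinc and reducing agent at their standard levels. These conditions can affect the curve, so they must match from batch to batch.

4. Record a buffer blank, then melt three fresh aliquots at the same ramp rate. Fresh aliquots show the scatter without assuming that heated protein refolds.

5. Fit each midpoint and note the buffer composition, so that others can repeat the measurement. Enter the mean as the Tm of the native, zinc-loaded protein.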